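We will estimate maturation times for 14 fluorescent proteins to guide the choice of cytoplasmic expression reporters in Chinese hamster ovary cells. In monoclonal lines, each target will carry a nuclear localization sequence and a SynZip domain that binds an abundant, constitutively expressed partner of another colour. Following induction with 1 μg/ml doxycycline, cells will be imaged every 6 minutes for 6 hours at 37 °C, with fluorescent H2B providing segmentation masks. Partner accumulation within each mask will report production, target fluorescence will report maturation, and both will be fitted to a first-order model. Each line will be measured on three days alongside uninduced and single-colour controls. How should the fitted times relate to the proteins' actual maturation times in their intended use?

My first question is whether a protein matures differently in the nucleus than in the cytoplasm. Chromophore formation is autocatalytic and depends mainly on folding, temperature, oxygen and pH. Oxygen crosses a cell in a fraction of a second, and nuclear pores pass small solutes freely, so both compartments have nearly the same conditions. Folding largely happens in the cytoplasm anyway. Reordering clearly different reporters would take protein-specific changes of tens of percent, and I see nothing to cause them.

Next I wonder whether the partner keeps up with production. At a rough micromolar concentration, a tight coiled-coil pair should bind within seconds to a minute. Nuclear import takes perhaps several minutes, but target and partner travel together, so that delay is largely shared by both nuclear signals. The doxycycline and transcription delays are shared too. The partner pool could run out, but it is abundant, has accumulated and matured over roughly a day or more, and is replenished, while the target accumulates for only six hours. Exhaustion in an unusually strong expresser would show as an emptied cytoplasm and an early plateau. Six-minute frames over six hours also suit maturation times of roughly 15 minutes to two hours, with less precision beyond either end.

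Finally, binding could allow energy transfer between the colours, dimming the partner as the target matures. Two barrels joined through linkers and a coiled coil probably sit roughly 7 to 10 nm apart, against a Förster radius near 5 nm. That implies transfer of around a tenth or less, which could blur a near tie but not severalfold differences.

I therefore expect the fitted times to be good approximations of the actual cytoplasmic maturation times in CHO cells at 37 °C, and a sound basis for choosing reporters. They are effective times that summarize several chemical steps, so I would treat proteins within a few minutes of each other as tied.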